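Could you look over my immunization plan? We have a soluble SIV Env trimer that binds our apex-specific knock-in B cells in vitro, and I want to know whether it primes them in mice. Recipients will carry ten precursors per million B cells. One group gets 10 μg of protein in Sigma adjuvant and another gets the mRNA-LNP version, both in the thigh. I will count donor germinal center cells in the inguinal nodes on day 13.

Give the protein intraperitoneally and read the spleen, keeping thigh-injected protein as an extra route control. Leave the dose, day and mRNA group unchanged. An apex trimer in Sigma adjuvant can barely recruit rare precursors from muscle yet prime them at the same dose from the peritoneum, so your matched design could reject a working immunogen. The evidence comes from one HIV trimer, and your two protein groups will show whether yours behaves similarly. Judge priming from the intraperitoneal group, and treat any gap with mRNA as a difference between whole regimens.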